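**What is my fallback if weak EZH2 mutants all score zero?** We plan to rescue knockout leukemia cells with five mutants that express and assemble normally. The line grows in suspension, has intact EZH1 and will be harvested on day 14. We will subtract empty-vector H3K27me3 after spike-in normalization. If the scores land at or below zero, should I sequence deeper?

**Best answer.** You are treating the subtracted arm as idle. When such an arm generates signal for its own reasons, modest effects vanish, however precisely you measure. Worm researchers meet this with L-glucose, a supposedly inert mirror-image sugar that can reproduce the response to ordinary glucose.

Your empty-vector cells probably have EZH1 standing in for the missing enzyme. Weak mutants would then look dead, and dead ones inhibitory.

Change the zero before buying reads. Knockout raises EZH1 protein, and even inactive EZH2 brings it back down, so a catalytically dead rescue should share your mutants' background. Run Y731F alongside them, sorted to matching expression, and verify assembly by co-immunoprecipitation. Check that EZH1 is similar across rescued arms, then set Y731F to 0% and wild type to 100% within each replicate.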